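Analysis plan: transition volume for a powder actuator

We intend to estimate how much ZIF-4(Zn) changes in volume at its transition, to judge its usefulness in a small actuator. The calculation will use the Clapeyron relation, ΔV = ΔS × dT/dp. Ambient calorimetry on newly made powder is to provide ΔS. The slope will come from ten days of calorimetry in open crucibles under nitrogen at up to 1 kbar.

That product would multiply properties of two different materials. Such exposure erases most of the signal, creates some dense polymorph and lastingly raises the transition roughly 50 K, a shift we suspect comes from retained nitrogen. We will therefore bracket the campaign with ambient calorimetry and diffraction. The slope will use only pressurized points. Post-exposure ΔS will be divided by the active mass fraction from diffraction, giving a lower bound if inactive material is missed. We will calculate ΔV from these values and assign it solely to exposed powder.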